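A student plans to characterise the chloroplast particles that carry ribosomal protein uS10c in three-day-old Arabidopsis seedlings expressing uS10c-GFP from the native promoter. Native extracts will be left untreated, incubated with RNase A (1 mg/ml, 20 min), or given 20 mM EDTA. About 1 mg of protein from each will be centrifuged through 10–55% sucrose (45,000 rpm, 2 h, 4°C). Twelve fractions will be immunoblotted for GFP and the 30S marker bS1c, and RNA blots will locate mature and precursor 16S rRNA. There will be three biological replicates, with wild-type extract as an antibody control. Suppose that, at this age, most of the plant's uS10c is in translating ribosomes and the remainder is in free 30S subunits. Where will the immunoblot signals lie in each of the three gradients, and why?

Sucrose gradients separate particles by sedimentation rate, so a ribosomal protein travels with whatever particle contains it. RNase cuts the mRNA linking ribosomes, while EDTA removes the magnesium that holds subunits together. GFP adds only about 27 kDa to a subunit of roughly 900 kDa, too little to resolve in twelve fractions. It would matter if it prevented incorporation, but uS10c is taken to be in ribosomes here, and bS1c provides an untagged comparison.

In untreated extract, most GFP signal will lie in the 70S and heavier polysome fractions, with a smaller 30S peak. bS1c and mature 16S rRNA will broadly follow it.

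After RNase A, the polysome signal will collapse mainly into the 70S region, with some remaining at 30S. This dose will also nick rRNA and may release some loosely bound bS1c to the top.

After EDTA, ribosomes will dissociate, and both proteins will shift to the light fractions at or slightly above the 30S position. Wild-type extract will show bS1c but no specific GFP band.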